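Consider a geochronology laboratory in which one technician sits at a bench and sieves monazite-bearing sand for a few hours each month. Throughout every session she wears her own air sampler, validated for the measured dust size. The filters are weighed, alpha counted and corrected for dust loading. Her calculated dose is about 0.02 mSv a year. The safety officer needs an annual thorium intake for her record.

The sampler accompanies this one worker through all of her exposure. Air records can fall severalfold short when group averages, poor collection of coarse dust or heavy breathing misrepresent an individual, and highly exposed workers then need urine or lung checks. Here the sampling is individual and validated, the work is seated, and the intake is too small for such checks to resolve. Proceed as usual: multiply corrected mean alpha concentration by hours and 1.2 m³/h, then divide by six, assuming chain equilibrium, to record her thorium-232 intake.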